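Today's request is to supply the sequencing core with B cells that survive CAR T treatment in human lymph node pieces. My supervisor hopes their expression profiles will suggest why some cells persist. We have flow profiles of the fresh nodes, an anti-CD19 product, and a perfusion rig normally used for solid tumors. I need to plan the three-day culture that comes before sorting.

If I use the rig's usual collagen sponges, my survivors will partly reflect which lymphocytes resisted washout and poor culture conditions. I'll enclose each set of four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C instead, then perfuse once it has gelled. CAR T cells can join the medium on day one, since they reach embedded tissue despite the narrow pores. By day three I expect measurable B cell depletion relative to an untransduced control. Entry will be sparse, though, so I can't assume every survivor ever met a CAR T cell.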